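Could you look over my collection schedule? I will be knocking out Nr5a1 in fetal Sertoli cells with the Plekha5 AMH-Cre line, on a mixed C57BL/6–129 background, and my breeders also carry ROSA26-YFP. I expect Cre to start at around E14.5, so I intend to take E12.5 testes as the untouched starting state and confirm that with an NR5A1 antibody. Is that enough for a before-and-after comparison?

No, that antibody can miss early Cre activity. In this system YFP appears in essentially every Sertoli cell by E12.5, before you would expect it, while NR5A1 is still detectable then and absent at E13.5.

Other labs' findings are mixed, so check yours. Compare YFP-immunostained Sertoli fractions at E12.5 and E14.5 in Cre-positive reporter embryos with wild-type Nr5a1. Even partial labeling means Cre has acted. Should you then need the onset, try earlier stages to find a negative one. Follow protein loss with a separate co-stain, and accept E12.5 as your baseline only if it proves unlabeled.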